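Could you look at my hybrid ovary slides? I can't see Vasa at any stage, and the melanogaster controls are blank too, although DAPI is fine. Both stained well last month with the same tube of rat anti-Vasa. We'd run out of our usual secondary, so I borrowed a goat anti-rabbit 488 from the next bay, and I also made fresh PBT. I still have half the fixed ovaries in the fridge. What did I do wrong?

The borrowed secondary is almost certainly the problem. Your Vasa primary was raised in rat, and an anti-rabbit secondary won't detect it. That explains why both genotypes are blank while DAPI is fine, so these slides say nothing yet about the hybrids' germ cells.

Get an anti-rat 488 and stain some of the ovaries in the fridge. If your primary is the common DSHB rat monoclonal, it is an IgM, so choose an anti-rat IgM or match the secondary that worked last month. Block for an hour, incubate in primary at your usual dilution overnight at 4°C, and wash three times for 15 minutes. Apply the secondary at about 1:500 for two hours at room temperature in the dark, then wash again.

You may also be able to rescue the slides, since the primary should still be bound. If the mountant hasn't hardened, float the coverslips off in PBS, wash the tissue well in PBT and add the correct secondary.

The fresh PBT is an unlikely culprit. Try a few melanogaster ovaries first, and only if they stay blank with the right secondary, remake it with 1× PBS and your usual detergent, typically 0.1 to 0.3% Triton X-100. Keep some hybrids back until that control works.

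If these are melanogaster/simulans hybrids, check any germaria that stay blank with an antibody recognizing both species' Vasa before calling them empty. The DSHB monoclonal misses simulans Vasa, which may be the only form detectable that early.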